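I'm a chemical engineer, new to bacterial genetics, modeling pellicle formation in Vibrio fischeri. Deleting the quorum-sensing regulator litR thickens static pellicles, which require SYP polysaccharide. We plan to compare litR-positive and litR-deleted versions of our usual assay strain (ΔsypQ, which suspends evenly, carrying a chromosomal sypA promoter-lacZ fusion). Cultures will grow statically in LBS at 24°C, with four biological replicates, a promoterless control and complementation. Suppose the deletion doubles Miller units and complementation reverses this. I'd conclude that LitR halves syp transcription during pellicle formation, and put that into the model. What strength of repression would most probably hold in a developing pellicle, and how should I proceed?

Is the twofold difference real? Probably. Complementation argues against a stray mutation, and the promoterless control measures background. Even suspension makes the optical density trustworthy.

But what population does it describe? Pellicles require SYP, and the sypQ deletion disables its production. So neither assay strain is forming a pellicle.

Could that matter as much as twofold? A suspension holds around a billion cells per milliliter. Packed aggregates can be a hundred times denser. Oxygen takes several minutes to diffuse a millimeter, and a dense culture can consume its dissolved supply faster than that. Your Miller units therefore mostly average dispersed, oxygen-starved cells. Pellicle cells sit crowded together near the air. Their growth and signaling could easily differ enough to swamp a twofold effect.

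Which way would it move? Crowding could raise autoinducer and strengthen LitR. Yet a dense suspension may already have LitR near its ceiling, leaving little to gain. Meanwhile, sypA is activated by SypG, whose sensor kinases respond to other cues. With SYP restored, the mutant also makes a thicker film and buries more of its cells. That could erode its advantage in expression.

Doesn't the thicker pellicle itself prove repression? No. Needing SYP does not mean that syp transcription sets thickness. LitR could act through cellulose, adhesins or later steps in matrix production.

My best guess is that repression in a developing pellicle is weaker than twofold, and possibly negligible. I hold that direction loosely. I am much surer that this assay cannot supply your parameter.

I would repeat the comparison in strains with intact sypQ, sampling pellicles and the underlying liquid as the film develops. Normalize to total protein, since clumps distort optical density. Until then, leave the repression factor free in the model, with no repression as an allowed value.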